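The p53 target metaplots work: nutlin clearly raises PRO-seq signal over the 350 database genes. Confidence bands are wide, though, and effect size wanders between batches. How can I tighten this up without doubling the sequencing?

My best bet is that the gene list is costing you more precision than the depth. Database targets pool many cell types and stresses, so a good share of your 350 probably don't respond in your line, while a few highly transcribed ones dominate the mean. Check by making a heatmap of per-gene log2 fold changes for each batch. Many flat rows implicate the list, whereas the same responders rising and falling together implicate treatment or normalisation.

Narrow the list to expressed genes with a nearby p53 ChIP peak and evidence of direct induction, ideally in your cell line. Choose them from independent data or a held-out batch, so you don't inflate the effect, and keep the full list as a secondary analysis. Use the TSS that is active in your cells.

Next, change what you average. Scale each gene by its mean signal across both conditions, or plot per-gene log ratios against the matched DMSO control in 200 to 500 bp bins. For effect size, count gene-body reads from about 500 bp past the TSS, avoiding the pause peak, and fit batch plus treatment in DESeq2. With short treatments, count only the region that new polymerases have reached, allowing roughly 2 to 3 kb per minute. Bands bootstrapped over genes mostly show differences between genes, so take the uncertainty of the effect from biological replicates.

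If batches still wander, normalise on gene bodies of unaffected genes rather than total reads, and see whether the drift disappears. If it remains, standardise confluence and treatment time, use single-use nutlin aliquots, and process each treated and control pair together. Ten micromolar for one hour is a common starting point, but check whether you have nutlin-3a or the less potent racemate. A CDKN1A qPCR on a parallel well catches weak inductions before sequencing.

Should you need more data, spread the same reads over more replicates, with UMIs to remove PCR duplicates.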